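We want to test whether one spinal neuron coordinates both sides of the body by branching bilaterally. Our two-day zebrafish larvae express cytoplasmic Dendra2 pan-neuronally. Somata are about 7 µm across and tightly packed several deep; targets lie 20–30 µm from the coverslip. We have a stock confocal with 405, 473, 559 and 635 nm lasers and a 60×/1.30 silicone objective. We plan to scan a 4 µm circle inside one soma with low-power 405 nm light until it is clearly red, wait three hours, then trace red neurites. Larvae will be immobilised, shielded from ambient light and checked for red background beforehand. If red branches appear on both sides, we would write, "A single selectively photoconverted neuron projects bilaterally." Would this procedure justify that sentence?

The sentence requires that all the red branches belong to one cell. Pre-existing red signal and stray conversion are covered by the background check and shielding, while immobilisation limits targeting error. Three hours may be too short to fill distant branches, but that would hide a bilateral projection rather than create one.

The harder question is where the 405 nm light goes. A 4 µm circle fits inside a 7 µm soma in the focal plane, but the confocal pinhole restricts only detection. Dendra2 converts by single-photon absorption throughout the illumination cone, and essentially the same total light crosses the planes above and below the target. The high numerical aperture spreads that light quickly, so distant cells should receive little per unit area. Here, however, the next somata begin only about 3.5 µm from the target's centre, and they also contain Dendra2, as do any neurites passing close by.

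Low power does not remove this problem, because conversion depends on accumulated dose. Scanning until the target is clearly red also accumulates dose in its neighbours, and the contrast worsens as the target approaches saturation. Those cells would probably be dimmer, but brightness cannot reliably assign ownership, since a thick axon from a weakly converted cell can outshine a fine branch from the target.

This could produce exactly the anticipated result. An ipsilateral neuron and a commissural neighbour would together give red branches on both sides, although neither projects bilaterally. None of the planned checks excludes that outcome, and inspecting only the target plane would conceal it.

The procedure therefore would not justify the sentence as it stands. I would ask for sparse mosaic Dendra2 expression, so that the target has no expressing neighbours within the illumination cone. A red-channel z-stack immediately after conversion should confirm that only one soma converted, and both branches should then be traced continuously back to it. That evidence would support a bilateral projection, leaving coordination of the two sides as a separate functional question.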